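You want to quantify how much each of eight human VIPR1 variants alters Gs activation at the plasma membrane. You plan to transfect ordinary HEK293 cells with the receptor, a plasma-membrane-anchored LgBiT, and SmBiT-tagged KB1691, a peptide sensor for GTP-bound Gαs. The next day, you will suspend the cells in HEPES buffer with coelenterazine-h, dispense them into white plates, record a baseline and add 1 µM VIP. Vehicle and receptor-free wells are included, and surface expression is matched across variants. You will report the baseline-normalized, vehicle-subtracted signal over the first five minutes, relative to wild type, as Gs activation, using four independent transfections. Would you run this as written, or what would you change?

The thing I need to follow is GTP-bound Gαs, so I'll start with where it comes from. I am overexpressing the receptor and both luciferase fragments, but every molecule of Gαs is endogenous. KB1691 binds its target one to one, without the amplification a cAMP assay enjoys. The cells are ordinary HEK293, though, so every other native G protein is there too, and VIPR1 can activate Gq/11 as well as Gs. Would I notice if part of my signal came from that branch? Vehicle and receptor-free wells would not tell me, because both branches need receptor and VIP. Nor would normalizing to wild type, since a mutation could affect them differently.

I have been taking the sensor's specificity on trust, and nothing in its description warns of an exception. Only experiment supplies the answer, and the evidence I have to go on is thin. Endogenous Gαs generally gives enough signal with overexpressed receptor, but KB1691 also reports a Gq/11-dependent response at the plasma membrane. That response tends to be early and transient, falling within the minutes I plan to measure. Its size for each variant is unknown until I block it and compare.

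I would not run this as written, given the risk of calling a mixed signal Gs. I would preincubate with 1 µM YM-254890 for 30 minutes, leave it in during the read, and quantify what remains relative to inhibitor-treated wild type. Parallel 0.1% DMSO wells would show how much was removed.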